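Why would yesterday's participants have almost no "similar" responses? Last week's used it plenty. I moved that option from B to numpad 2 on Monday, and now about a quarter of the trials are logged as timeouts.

Most likely the script isn't accepting numpad 2, so "similar" presses are being logged as timeouts. Numpad keys often have their own names, such as "num_2" in PsychoPy, and with Num Lock off the key may register as Down. Alternatively, the allowed keys or instructions may still say B.

Print what the testing computer receives with Num Lock on and off, then put that name in both the allowed keys and the scoring. If it stays unreliable, go back to B. Test every key before the next participant.

Timeouts clustering on lures would confirm lost "similar" responses. Check all sessions since Monday, and recover presses from a raw key log if you have one. Otherwise, replace those participants, since real timeouts are mixed in and they've now seen the pictures.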